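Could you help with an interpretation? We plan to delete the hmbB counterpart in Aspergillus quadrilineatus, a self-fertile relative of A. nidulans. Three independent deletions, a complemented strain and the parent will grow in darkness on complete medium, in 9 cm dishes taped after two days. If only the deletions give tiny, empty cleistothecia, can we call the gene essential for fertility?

Your independent deletions and complementation would dispose of the usual concern about stray mutations.

However, every genotype faces a single environment, where a shifted preference can pass for a lost ability. An antibody that blocks human BAK protein after chilled pre-incubation, for instance, seems inactive against mouse BAK until that step is done warm.

Your tape might similarly make a helpful gene look indispensable. In A. nidulans, hmbB deletions are nearly barren on taped or ordinary unsealed plates, yet form some normal-sized cleistothecia on deep, unsealed agar, probably through intermediate oxygen restriction. For your species, this is only a suspicion.

To test it, compare taped plates, ordinary unsealed ones, and unsealed ones holding 40–45 mL. Examine colony perimeters at two, four and six weeks. Measure both spore number and viability each time, since the A. nidulans mutant's spores lose viability as they accumulate.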